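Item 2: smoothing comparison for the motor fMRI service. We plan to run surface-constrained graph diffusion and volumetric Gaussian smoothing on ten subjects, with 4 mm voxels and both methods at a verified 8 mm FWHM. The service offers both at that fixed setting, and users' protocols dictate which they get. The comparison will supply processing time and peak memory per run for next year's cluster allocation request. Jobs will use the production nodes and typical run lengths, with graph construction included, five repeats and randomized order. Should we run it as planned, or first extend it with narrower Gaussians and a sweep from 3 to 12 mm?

The numbers from this comparison will feed a cluster allocation request, so they need to represent the jobs that the service will actually run next year. Those jobs use one of two methods at 8 mm FWHM, and the choice between them is made by users' protocols. No result here will select a method or a kernel width.

Narrower Gaussians would matter in a comparison of sensitivity or spatial specificity. A volumetric kernel mixes signal across the banks of the central sulcus, particularly with 4 mm voxels, and an apparent advantage for surface-constrained smoothing might then be reproduced simply by smoothing less. However, processing time and peak memory carry no claim about map quality, so that alternative explanation has nothing to bear on. Unequal effective smoothing could also distort costs if diffusion were stopped after too few iterations, but both widths have been verified.

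A sweep from 3 to 12 mm would show how cost scales with width. That dependence could be appreciable for iterative diffusion, where the number of steps grows roughly with the square of the width. Yet the service has a fixed setting, so every additional point would describe a job that nobody submits.

The remaining risks concern whether the benchmark resembles production. Building the graph could dominate both time and memory, and omitting it would understate the request, but it is included. Hardware and the number of volumes strongly affect resource use, and both are matched by using production nodes and typical run lengths. Caching and competing cluster load can shift timings, but randomized order prevents them from systematically favouring one method, while five repeats expose the scatter. Ten subjects would be few for comparing activation, but computational cost depends mainly on image dimensions and mesh size, which vary modestly among subjects on a common protocol.

The design therefore already measures the two per-run costs that the request needs, under the conditions in which they will be incurred. Run it as planned, without the narrower Gaussians or the sweep.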